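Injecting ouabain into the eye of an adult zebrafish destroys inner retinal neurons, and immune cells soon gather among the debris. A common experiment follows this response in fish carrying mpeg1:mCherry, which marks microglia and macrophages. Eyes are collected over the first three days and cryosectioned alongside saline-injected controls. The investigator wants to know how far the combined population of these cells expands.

Immunostain for L-plastin and count every intact nucleus enclosed by positive cytoplasm, whether or not the cell shows mCherry. The reporter labels essentially all leukocytes in healthy retina, but misses many apparent macrophages 24–72 hours after a destructive lesion. Requiring it therefore understates the expansion, even when controls look perfect. Because L-plastin marks other leukocytes too, examine neighbouring sections at each time point with Mpx antibody and H&E. If neutrophils are rare and irregular, vacuolated, debris-filled cells predominate, the count approximates microglia plus macrophages. Otherwise, subtract neutrophils or report total leukocytes.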